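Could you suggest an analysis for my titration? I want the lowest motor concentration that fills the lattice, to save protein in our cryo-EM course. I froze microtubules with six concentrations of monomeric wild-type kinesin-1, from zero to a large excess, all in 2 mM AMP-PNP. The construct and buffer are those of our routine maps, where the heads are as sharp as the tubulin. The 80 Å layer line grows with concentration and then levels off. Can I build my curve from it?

Yes, the layer line suits this job. It becomes misleading when a mutation or a change of nucleotide lets attached heads wobble, since disorder weakens it just as empty sites do. You have one construct in one nucleotide, and your sharp maps show that it binds rigidly in this buffer. Changes along your series should therefore reflect occupancy.

Sum the power spectra from equal numbers of equally long segments at each concentration, matching protofilament number and defocus. Leave out damaged tubes, but don't choose segments by how coated they appear. Integrate the 80 Å line and subtract the local background to obtain I.

The step that matters most is taking the square root, because intensity rises roughly with occupancy squared. Estimate occupancy as f ≈ √[(I − I_zero)/(I_plateau − I_zero)], using your motor-free sample for I_zero. A quarter of the plateau signal thus means about half coverage.

Plot f against concentration, with error bars from resampling micrographs, and give your students a concentration just inside the plateau.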